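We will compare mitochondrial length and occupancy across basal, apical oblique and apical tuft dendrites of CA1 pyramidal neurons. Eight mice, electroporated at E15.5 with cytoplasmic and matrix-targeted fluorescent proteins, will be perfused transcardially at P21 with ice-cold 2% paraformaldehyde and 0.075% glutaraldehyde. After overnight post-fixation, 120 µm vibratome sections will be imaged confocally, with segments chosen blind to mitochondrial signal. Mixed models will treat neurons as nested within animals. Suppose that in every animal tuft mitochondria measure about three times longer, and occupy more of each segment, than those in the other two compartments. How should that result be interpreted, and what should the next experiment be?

Your readout is the length of continuous matrix fluorescence along a filled dendrite, so it is worth asking what could produce this pattern if living mitochondria were alike in all three compartments.

Fixation is one candidate, since hypoxia and slow cross-linking can fragment or round mitochondria, and the layers differ in their blood supply. But it would have to shorten mitochondria to a third of their length in both stratum oriens and stratum radiatum, while sparing the adjacent tufts, in all eight mice. Direct perfusion with a glutaraldehyde-containing fixative is well suited to preserving their shape. Poor fixation would more likely give patchy beading that varies between animals, and simple fragmentation would do little to occupancy. Some shift in absolute lengths is plausible, but a consistent threefold regional artefact is unlikely.

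The other candidate is optical merging. Mitochondria separated by less than roughly 250 nm can look like one object, especially where they are crowded. That could inflate tuft lengths somewhat, but closing such tiny gaps adds little occupancy, and explaining the whole length difference would require routine end-to-end chains specifically in tufts. That would itself be a compartmental difference, although your images cannot prove that each long profile has one continuous matrix.

I would interpret the result as real compartment-specific organisation at P21, with longer mitochondria covering more of the dendrite in the tufts. It does not yet identify the cause. Since tufts receive entorhinal input, while basal and oblique dendrites receive mainly CA3 input, I would next test dependence on activity. Sparsely co-electroporate Kir2.1 or a non-conducting control with the same reporters and look for a compartment-by-treatment interaction. If activity keeps proximal mitochondria short, silencing should lengthen basal and oblique mitochondria and narrow the gap. Input-specific silencing could then identify the responsible pathway.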